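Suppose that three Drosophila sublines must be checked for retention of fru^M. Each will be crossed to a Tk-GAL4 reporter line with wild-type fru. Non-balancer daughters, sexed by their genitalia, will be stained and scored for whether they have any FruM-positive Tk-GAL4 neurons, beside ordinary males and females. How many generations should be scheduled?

Mistaking sons for daughters is no concern, because fru^M leaves the genitalia female.

More relevant is that an allele will be judged opposite a wild-type partner, and a partner can change how fully an allele acts. For unknown reasons, fru^M specifies the whole male Tk-GAL4 cluster over the fru^4-40 deficiency, but only part of it over wild type. That misleads whenever a conclusion rests on the number of cells.

This conclusion rests on their presence. Ordinary females have none, so even a partial cluster shows that the subline carries fru^M, and a complete one would say nothing more. Schedule one generation, use the reporter line as it is, and score several daughters from each cross.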